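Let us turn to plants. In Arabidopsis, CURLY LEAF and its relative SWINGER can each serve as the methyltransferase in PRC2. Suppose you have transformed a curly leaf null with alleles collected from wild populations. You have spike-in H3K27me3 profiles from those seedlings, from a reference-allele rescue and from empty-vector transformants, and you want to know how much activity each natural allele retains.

Grow them again beside a catalytically dead rescue, and make that your zero. SWINGER might fill vacant complexes in the null and be displaced by any CURLY LEAF that assembles. Subtracting empty vector would then remove signal your rescued plants never had, shortchanging weak alleles most. Confirm matched expression and assembly, then compute 100 × (allele − dead)/(reference − dead) per replicate. This reasoning rests on limited evidence from human cells, so put empty vector on the same scale. If it lands at zero, either baseline works.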